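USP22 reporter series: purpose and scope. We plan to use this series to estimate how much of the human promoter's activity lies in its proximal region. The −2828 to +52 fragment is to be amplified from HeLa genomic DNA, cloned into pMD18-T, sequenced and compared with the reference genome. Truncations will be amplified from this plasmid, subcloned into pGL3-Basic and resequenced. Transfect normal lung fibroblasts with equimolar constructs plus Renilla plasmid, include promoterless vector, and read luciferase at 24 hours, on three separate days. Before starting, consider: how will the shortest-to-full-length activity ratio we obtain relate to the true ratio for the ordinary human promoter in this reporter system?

Each construct reports the transcription driven by its insert, using the factors present in the host fibroblast. Renilla corrects for transfection efficiency, equimolar dosing equalises copy number across plasmid sizes, and the promoterless vector defines background. PCR and propagation in bacteria erase the source cell's methylation and chromatin, so only DNA sequence carries over from HeLa.

Could that sequence be unrepresentative through tumour mutations or PCR errors? To shift the ratio appreciably, a change would have to alter an important regulatory site and also go unnoticed. At a rough somatic burden of a few to ten mutations per megabase, a 2.9 kb fragment would carry only a few hundredths of a mutation on average. PCR errors are more likely, particularly with Taq, but the parent clone is compared with the reference and every truncation is resequenced. A faulty clone would be seen and replaced before transfection. A few inherited polymorphisms may appear, as they would in DNA from any healthy donor, and these are part of ordinary human variation. The HeLa origin therefore gives no reason to expect a biased ratio.

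The measured shortest-to-full-length ratio should be a good estimate of the true ratio for the ordinary human promoter in this system, differing mainly through transfection and assay scatter. For each day, we will divide firefly by Renilla, subtract the normalised promoterless value, and divide the shortest construct's activity by that of the full-length construct. We will report the geometric mean and spread of the three daily ratios.

A ratio near 1 will mean that the proximal region is sufficient for essentially full activity. A ratio well below 1 will mean that upstream sequence adds activity, and one above 1 will mean that its net effect is repressive.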